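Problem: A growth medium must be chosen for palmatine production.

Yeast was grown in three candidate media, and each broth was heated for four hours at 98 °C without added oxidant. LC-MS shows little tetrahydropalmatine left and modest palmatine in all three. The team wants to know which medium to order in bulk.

Rank the media only after palmatine has stopped rising in each. Substrate disappears well ahead of product formation, probably through slowly oxidizing intermediates, so heating for 36 hours can roughly quadruple palmatine. Sample capped replicates with equal headspace at 0, 4, 12, 24, 36 and 48 hours, continuing until gains fall within replicate error. Compare the plateau titers, and calculate each molar net yield as (final palmatine − initial palmatine)/initial substrate. Yields span roughly a third to 80% for untested reasons, so one correction factor cannot rescue the early readings.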